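A day-one colony count can persuade you that fluconazole with cyclosporin A is clearing a yeast culture. By day three, the culture can be growing again, for reasons still unknown. Anyone scheduling work around the early count would be relying on an effect that has gone.

Zebrafish larvae in flavopiridol set a similar trap. The drug initially suppresses phosphorylation of a kinase's target, but the signal can return despite daily dosing, possibly through feedback, while heart defects remain. In both cases, the opening response is a poor forecast of the later one.

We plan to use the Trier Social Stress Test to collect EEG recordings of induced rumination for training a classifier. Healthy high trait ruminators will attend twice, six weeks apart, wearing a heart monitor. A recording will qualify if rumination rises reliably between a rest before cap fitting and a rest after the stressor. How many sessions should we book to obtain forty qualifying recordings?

Applying one yield to every booking assumes that a response holds up under further exposure. First visits are the early colony count, and a rising heart rate, like the larval defects, can outlast the effect we need. About 40% of first visits may qualify, but only 2–5% of returns, possibly because the task is no longer new. Fifty people attending twice would supply little more than half our target.

This assay has an additional problem: rumination can drop before the stressor, so the early baseline may conceal real rises.

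1. Budget for about a hundred first visits, plus a margin. Allow for return visits yielding nothing.
2. Keep both resting ratings, and add one after cap fitting, immediately before the stressor.
3. Calculate reliable change from both baselines at each visit, holding the denominator constant across visits. Never qualify a recording on heart rate.
4. Count indices above 1.96 and below −1.96 separately, and inspect both baselines before labelling any response absent or reversed.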